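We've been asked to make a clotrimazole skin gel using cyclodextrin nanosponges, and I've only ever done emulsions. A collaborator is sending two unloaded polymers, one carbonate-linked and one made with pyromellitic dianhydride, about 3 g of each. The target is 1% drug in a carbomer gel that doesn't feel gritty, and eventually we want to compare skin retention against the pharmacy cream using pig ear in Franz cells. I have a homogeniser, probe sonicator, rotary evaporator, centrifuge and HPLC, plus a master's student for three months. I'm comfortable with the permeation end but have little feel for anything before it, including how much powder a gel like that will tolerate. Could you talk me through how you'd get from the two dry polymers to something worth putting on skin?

I'd load from ethanol, since water dissolves too little clotrimazole, and aim for no more than about 5% powder in the gel. That is a starting guide for acceptable feel, and it means you need 20% drug by total powder mass, since 10% loading would require a probably pasty 10%. My first bet is the carbonate. The pyromellitic polymer swells more and is acidic, which can thin carbomer and promote clotrimazole hydrolysis. It can also turn sticky in ethanol, so test a pinch of each first.

Spend the first month on small trials. Grind and sieve the polymers, then use 200 mg portions at drug to polymer ratios of 1:3, 1:4 and 1:6. Dissolve the clotrimazole in a few millilitres of absolute ethanol, add polymer, stir overnight, evaporate at 40 °C and dry under vacuum. Alongside, stir 5 mg/mL polymer in ethanol containing 10 mg/mL drug for 48 hours in the dark, filter, and dry the solid for about three days at 25 °C. This leaves excess drug in the filtrate instead of on the powder, though it may fall short of 20%. Assay by HPLC after repeated methanol extraction. This counts uncomplexed drug too, so borrow DSC or powder diffraction and compare with a physical mixture, or look for crystals under polarised light. Take forward the highest loading without crystals. If that is too low, accept more powder or dissolve part of the dose in the vehicle with a cosolvent.

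In month two, make 10 g gels. At 20% loading, each takes 0.5 g of powder, so your supply will cover only a few. Hydrate 0.08 g of carbomer in about half the water. Separately, wet the powder with 1 g of propylene glycol, add water and sonicate in pulses on ice for a few minutes. Aim for no lumps above roughly 20 to 30 µm, checking after swelling. Combine, add preservative, adjust to about pH 6 with triethanolamine and make up to weight. Do all high shear work before adding carbomer, which it permanently thins. If viscosity collapses, switch to about 2% hydroxyethylcellulose. Practise on blank gel first.

Before the Franz work in month three, check content uniformity, pH, degradation and crystal growth over two to four weeks at room temperature and 40 °C. Include a plain 1% clotrimazole gel beside the cream, so you can tell what the nanosponge itself contributes.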